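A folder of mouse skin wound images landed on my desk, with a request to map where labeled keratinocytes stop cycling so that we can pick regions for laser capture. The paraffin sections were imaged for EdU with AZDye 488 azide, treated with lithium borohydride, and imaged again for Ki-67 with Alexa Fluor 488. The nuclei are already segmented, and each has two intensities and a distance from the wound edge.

The natural first move is to plot the double-positive fraction against distance and cut where it drops. Here that curve could sit near 100% everywhere. Borohydride clears Alexa Fluor 488 antibodies but leaves clicked AZDye 488 bright, even on repetition, so my Ki-67 column is really Ki-67 plus EdU. A dip might only mark weaker EdU labeling, and we would dissect the wrong place.

I will request adjacent sections with EdU in green and Ki-67 in far red. Alternatively, we can image green Ki-67 first, give it 15 minutes in 1 mg/mL lithium borohydride, confirm that it has cleared, and click last, since the reaction tolerates earlier bleaching. A section lacking the antibody will tell me how often labeled nuclei pass my cutoff falsely.

I cannot rescue the spreadsheet by subtracting a standard amount, because the persistence is known only qualitatively. An image taken between bleaching and restaining would show its extent in our skin. Once the new staining is in, I will bin labeled nuclei by distance and choose capture regions from that curve.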